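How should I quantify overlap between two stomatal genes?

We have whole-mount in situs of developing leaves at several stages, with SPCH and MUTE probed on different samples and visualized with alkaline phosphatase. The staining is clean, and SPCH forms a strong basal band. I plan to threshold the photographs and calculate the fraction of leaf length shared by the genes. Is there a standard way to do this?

Best answer: Thresholding could cut SPCH short and make overlapping stages look spatially separate. Individual expressing cells above the band may leave no visible precipitate, and no threshold can recover them. This does not happen in every species, and the evidence is limited, but clean staining cannot rule it out.

The change that matters is switching to tyramide signal amplification. On new samples, quenched with peroxide and blocked, detect each DIG probe using mouse anti-DIG, peroxidase-linked anti-mouse and fluorescent tyramide. Titrate until sense probes give nothing. Clear for two days in ClearSee containing 1% Calcofluor White, and image complete primordia by confocal microscopy.

Mark every epidermal cell containing a cluster of granules. Calculate its position as distance from the base divided by primordium length, then compare the genes in leaves of similar size. Look especially for SPCH cells above your old band.

Separate samples are fine for measuring a shared region. To claim that one cell expresses both genes, you would need two differently labelled probes in the same leaf.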